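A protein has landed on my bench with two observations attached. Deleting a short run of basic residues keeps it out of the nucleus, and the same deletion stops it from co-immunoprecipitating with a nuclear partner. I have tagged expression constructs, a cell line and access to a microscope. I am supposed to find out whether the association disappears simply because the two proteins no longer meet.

The essential move is to alter the native motif where import is least likely to suffer. In the four-residue core of a classical monopartite nuclear localization signal, that is the third residue, since importin relies on the other three. I will make an alanine substitution and a gentler one, borrowing the residue from a poorly binding nuclear paralog if one exists. A bipartite or nonclassical signal would require finding its tolerant positions first.

Neither construct gets an extra signal. Attaching one to the deletion is tempting, but a similar basic sequence might take over the binding job even from a distant site. Nobody knows how often that misleads. Turning the whole motif into alanines would destroy import and force me into the same rescue.

I will image both mutants, then compare their co-IPs with wild type and the deletion. If one stays nuclear yet loses the partner, location is not the whole explanation. If both associate, I still cannot exclude the remaining basic residues doing both jobs.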